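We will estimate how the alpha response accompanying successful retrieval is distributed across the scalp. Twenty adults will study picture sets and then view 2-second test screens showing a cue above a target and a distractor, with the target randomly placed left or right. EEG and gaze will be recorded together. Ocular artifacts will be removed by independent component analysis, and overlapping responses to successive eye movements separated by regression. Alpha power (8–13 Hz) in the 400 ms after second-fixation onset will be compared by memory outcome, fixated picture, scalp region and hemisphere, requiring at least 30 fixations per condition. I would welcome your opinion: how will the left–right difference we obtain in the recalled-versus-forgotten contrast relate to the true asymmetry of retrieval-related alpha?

Subtracting forgotten from recalled trials removes fixed hemispheric differences, such as skull thickness or electrode gain, provided power is expressed as a ratio or in decibels. Lateralised alpha related to gaze and attention cancels only if both outcomes contain similar proportions of leftward and rightward looks. It is neural activity, so ocular correction leaves it in place, and overlap regression removes it only if direction is modelled.

Random target placement balances the sides before trials are sorted by outcome, but a side advantage could unbalance them afterwards. For illustration, accuracies of 70% for right targets and 60% for left targets would make about 54% of recalled and 43% of forgotten target fixations rightward. Around 11% of the full difference between rightward and leftward looks would then enter the contrast. If that difference in asymmetry were roughly 1 dB, the error would be about 0.1 dB, enough to matter only for a subtle effect. Nothing in the design suggests a side advantage even that large.

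Moreover, the error reverses with the fixated picture, because a right-side target means a left-side distractor. It therefore largely cancels when target and distractor contrasts are averaged with equal weight. It would survive in the interaction of memory, picture and hemisphere, and the 30-fixation minimum would not prevent that.

A separate difference is that, with two alternatives, correct trials include lucky guesses. These dilute the retrieval contrast in both hemispheres, shrinking an asymmetry without creating or reversing one.

The overall left–right difference should therefore track the true scalp asymmetry in direction, with a somewhat reduced magnitude if recall is defined by accuracy alone. Target-side bias is unlikely to dominate it. A small asymmetry that reverses between target and distractor fixations should be interpreted only after leftward and rightward looks have been weighted equally within each outcome, which the recorded gaze allows.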